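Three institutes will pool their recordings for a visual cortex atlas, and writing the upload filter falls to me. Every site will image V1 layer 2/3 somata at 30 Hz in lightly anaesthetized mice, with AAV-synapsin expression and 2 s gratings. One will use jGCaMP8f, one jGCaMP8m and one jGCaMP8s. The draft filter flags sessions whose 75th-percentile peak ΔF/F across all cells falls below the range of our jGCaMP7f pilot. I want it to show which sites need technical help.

As drafted, my filter would largely sort sites by indicator. All three sensors exceed 7f for single spikes, but with these gratings at 30 Hz, 8f gives smaller peaks, 8m similar ones and 8s larger ones. I should expect about 0.4 times the pilot value from the 8f site and about double from the 8s site. Good 8f sessions would be flagged, while an 8s session could lose half its amplitude and pass.

So I need healthy control mice for each indicator, recorded with the shared stimulus and frame rate. I will run them through one pipeline, fixing baseline, neuropil correction and cell inclusion. Then I will take each cell's peak at its preferred grating and calculate the 75th percentile across all cells for each control.

For responsive-cell counts, I will use a one-way ANOVA at P < 0.01 for increased fluorescence, because a common amplitude floor would bring the bias back.

I will give the filter three reference ranges and flag a session only when it falls below its own indicator's controls.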